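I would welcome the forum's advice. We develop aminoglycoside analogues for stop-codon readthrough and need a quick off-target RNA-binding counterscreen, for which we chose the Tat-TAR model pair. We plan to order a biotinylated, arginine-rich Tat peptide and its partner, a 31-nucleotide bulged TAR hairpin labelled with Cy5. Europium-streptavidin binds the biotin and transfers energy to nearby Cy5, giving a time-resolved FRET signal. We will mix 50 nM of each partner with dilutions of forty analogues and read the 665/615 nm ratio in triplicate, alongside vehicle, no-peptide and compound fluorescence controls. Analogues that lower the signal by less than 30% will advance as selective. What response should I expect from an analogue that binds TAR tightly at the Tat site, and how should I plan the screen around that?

Let's follow the peptide. It is strongly cationic, and streptavidin can gather several copies around one europium donor. TAR arrives, a peptide docks at the bulge, and Cy5 lights up. Now your tight binder takes the bulge. The signal falls only if the RNA actually leaves, so does it?

The hairpin still offers about thirty phosphates, and an aminoglycoside neutralises only a handful. Arginine-rich Tat peptides are known to bind ordinary RNA quite well, and clustering should strengthen that grip. The peptide could therefore shift to the stem or loop. This hairpin is only about four or five nanometres long, comparable to the europium-Cy5 transfer distance, so the rearranged complex could be nearly as bright as the original.

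Could dilution save us? At 50 nM, weak secondary contacts might come apart, but I wouldn't count on that with clustered peptides. Excess aminoglycoside could eventually strip them off, although that would report general charge competition more than affinity for the bulge. Compound fluorescence I can set aside, since you control for it. But the no-peptide well only shows what complete separation looks like, and nothing shows that occupying the site causes separation. Because a small response earns advancement, this failure would promote the very compounds you want to reject.

So I expect a shallow decrease at concentrations that just fill the site, quite possibly less than 30%. I am unsure of its size, which depends on salt and peptide loading, but confident that a flat result cannot yet mean selective.

Order a bulgeless Cy5 hairpin with the other reagents, as a stand-in for TAR with its Tat site unavailable. Raise the salt and lower the peptide loading until it reads near background while normal TAR stays bright. I would avoid carrier tRNA for this, because it would also soak up your analogues. Then titrate an established bulge-binding ligand under those conditions and set your cutoff from its response. Run the forty only once that ligand gives a clear drop, and if it never does, switch to measuring TAR binding directly.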